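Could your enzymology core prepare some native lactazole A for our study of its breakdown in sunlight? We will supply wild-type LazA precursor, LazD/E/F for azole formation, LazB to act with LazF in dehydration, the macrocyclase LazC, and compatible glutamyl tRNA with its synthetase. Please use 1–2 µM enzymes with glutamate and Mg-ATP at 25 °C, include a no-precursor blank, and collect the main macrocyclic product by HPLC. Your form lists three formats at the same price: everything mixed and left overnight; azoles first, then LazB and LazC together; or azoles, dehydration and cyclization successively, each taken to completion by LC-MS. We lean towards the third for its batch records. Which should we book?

The third format would give the tidiest records, provided LazA can actually finish each kind of chemistry before meeting the next enzyme. In its first tube, the peptide sees only LazD, LazE and LazF. Its cysteines and serines are candidates for cyclization to azolines, which LazF can then oxidize. Yet native lactazole needs one serine to become an oxazole while others become dehydroalanines, and how readily each reacts depends on what has already happened to its neighbours.

While that tube waits for LC-MS, no dehydroalanine can form, because LazB is absent. Any ring formation or oxidation that is helped by a nearby dehydroalanine will stall, while other sites have time to react out of turn. When LazB finally arrives, it may find a serine beside a finished azole that it would normally have handled earlier, in a more flexible chain. LazF serves both oxidation and elimination, which is a further reason to suspect that these steps interleave. A mass that has stopped changing could therefore be recorded as completion when it marks a stalled intermediate.

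LazC would not necessarily reject the result. If the two dehydroalanines and the local features it needs are present, it may close a peptide that is incorrectly modified elsewhere. We would then collect a convincing main macrocycle, absent from the blank, with the wrong complement of azoles or double bonds. Those are the very groups likely to govern its behaviour in sunlight. This outcome is a risk rather than a certainty, but the second format shares it, since it also forces azole formation to come first.

With everything present, each intermediate can pass to whichever enzyme it needs next. Premature cyclization is limited by LazC's need for a substantially modified substrate, your compatible tRNA and synthetase keep LazB supplied, and the wild-type precursor is what these enzymes evolved to process together.

Book the first format, everything mixed and left overnight. For your records, we should confirm the collected peak by accurate mass and fragmentation, releasing it if it matches lactazole A and examining the other macrocyclic fractions if it does not.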